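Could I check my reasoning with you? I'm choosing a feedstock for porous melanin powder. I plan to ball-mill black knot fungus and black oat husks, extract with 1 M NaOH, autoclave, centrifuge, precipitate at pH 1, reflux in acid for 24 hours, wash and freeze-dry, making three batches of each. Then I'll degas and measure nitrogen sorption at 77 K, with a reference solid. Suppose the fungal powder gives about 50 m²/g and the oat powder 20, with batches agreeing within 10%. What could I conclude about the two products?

The gap is 2.5-fold and your batches agree within 10%, so preparation scatter won't explain it, and the reference solid checks the instrument. Both areas are comfortably measurable with a few hundred milligrams of powder.

I do wonder how much of that surface the processing creates. Hot alkali and a day of acid reflux strip out polysaccharide and protein, and precipitation and freeze-drying rebuild the particles, so much of it could arise during isolation. That would matter if you wanted to describe melanin as it sits in the fungus or husk. But you are choosing a feedstock for a powder, and both go through the same process that you would use to make it. Pores formed along the way belong to the product and are just as useful.

You could conclude that, with this preparation, black knot reproducibly gives a powder with about 2.5 times the nitrogen-accessible surface area per gram of the oat product. On that criterion, the fungus is the better feedstock.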